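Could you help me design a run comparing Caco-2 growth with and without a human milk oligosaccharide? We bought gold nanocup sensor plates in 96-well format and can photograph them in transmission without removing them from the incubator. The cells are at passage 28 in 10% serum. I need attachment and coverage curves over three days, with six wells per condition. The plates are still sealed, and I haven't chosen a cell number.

Put down a polyethyleneimine (PEI) film at 100 µg/mL and seed 20,000 cells per well. These two choices matter most, because your signal comes from cell material pressed close to the gold. Serum proteins alone leave Caco-2 less firmly attached, whereas PEI's positive charge promotes spreading and typically yields more signal than bare metal, poly-L-lysine or collagen IV. Starting at 5,000–10,000 cells to leave growing room tends to produce sparse traces.

Findings from different groups disagree, so begin with a pilot. Set the coatings beside bare gold, vary PEI from 0 to 1,000 µg/mL, and try cell numbers on either side of 20,000, which may not be the optimum. Adjust for your well area, and adopt the lowest PEI level giving a saturated signal, agreeing replicates and healthy cells.

Unless the pilot points elsewhere, run the experiment this way.

1. Dispense 50 µL of sterile PEI into the wells, blanks too, and leave it for two hours at 37°C.
2. Give two sterile water washes so that no free polymer remains to harm the cells.
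3. Add warm medium with or without oligosaccharide, let it equilibrate, and capture the baseline. An earlier baseline would miss the refractive index shifts from coating and medium.
4. Swap in 100 µL of the corresponding medium carrying 20,000 cells.
5. Collect a frame every 15 minutes until hour 72.
6. Pick the channel most sensitive to sucrose standards, which may well be red. For each frame, compute corrected intensity as pixel intensity minus mean cell-free background, and plot covered area and amplitude.

The curves should level off around day three. Inspect the images to be sure the floor is full, and make sure coated blanks have not drifted. Add a few collagen-coated or bare wells per condition in case PEI conceals a treatment effect. Any claim about tight junctions will need a separate assay.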